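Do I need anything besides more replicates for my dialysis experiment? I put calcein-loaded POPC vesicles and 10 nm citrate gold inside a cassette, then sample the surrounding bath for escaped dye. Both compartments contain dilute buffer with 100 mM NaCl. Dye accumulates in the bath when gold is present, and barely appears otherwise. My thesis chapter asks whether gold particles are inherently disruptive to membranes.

**Best answer:** Comparing a treated cassette with a saline control is standard, but it never tests gold without salt. Your control would retain its dye whether gold acted alone or needed NaCl as a partner, and replicates cannot resolve that. For citrate gold on POPC, expect the partnership: low-salt membranes can be bound and bent while staying essentially sealed.

Fill four cassettes from one vesicle preparation. Give two NaCl and two sucrose, both in the cassette and in its bath. Use a common buffer and pH, and add the same amount of gold per lipid to one cassette in each pair. Match the media to the vesicle interior with an osmometer, remembering that NaCl contributes nearly twice as much per mole as sucrose.

Sample over time, and obtain a total-release value for each medium by dialysing Triton-lysed vesicles to equilibrium. Percentage release is 100 × (sample − blank)/(total − blank).

Should dye escape only with gold and NaCl, describe the leakage as salt-dependent. To check that sucrose is not simply protective, add a pair with neither osmolyte, whose gold-free member measures osmotic leakage.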